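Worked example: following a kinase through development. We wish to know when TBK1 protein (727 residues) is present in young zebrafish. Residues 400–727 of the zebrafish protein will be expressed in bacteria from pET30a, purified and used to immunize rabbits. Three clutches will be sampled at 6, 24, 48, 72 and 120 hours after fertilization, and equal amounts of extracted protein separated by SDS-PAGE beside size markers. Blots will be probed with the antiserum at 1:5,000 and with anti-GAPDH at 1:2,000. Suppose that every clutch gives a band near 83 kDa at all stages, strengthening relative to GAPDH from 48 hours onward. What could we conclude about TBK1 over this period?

A TBK1 molecule sits in the cytoplasm until the embryo is disrupted, and is then unfolded in SDS. Its abundance should change over hours, so a few minutes of collection and transfer should matter little, provided lysis is prompt and proteases are inhibited.

On the membrane, it meets antibodies raised against a bacterial product. Could they miss it, or bind something else? The immunogen contains 328 residues of the fish's own sequence, offering many linear epitopes, and modifications made in fish cells are unlikely to mask them all. An impostor would have to dominate the blot at the size predicted for TBK1, roughly 727 × 0.114, or 83 kDa. Abundant yolk proteins are the obvious candidates, but they dwindle while this band strengthens. Misassignment is therefore unlikely, although a knockdown would provide formal confirmation.

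Early TBK1 is also diluted by yolk in the extract, but so is GAPDH, so this largely cancels in the ratio. GAPDH can itself vary with stage, which limits claims about absolute amounts but not about presence.

The reasonable conclusion is that TBK1 is present at every sampled stage from 6 to 120 hours and becomes more abundant relative to GAPDH from 48 hours onward. This describes whole-animal protein, without establishing its location or kinase activity.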